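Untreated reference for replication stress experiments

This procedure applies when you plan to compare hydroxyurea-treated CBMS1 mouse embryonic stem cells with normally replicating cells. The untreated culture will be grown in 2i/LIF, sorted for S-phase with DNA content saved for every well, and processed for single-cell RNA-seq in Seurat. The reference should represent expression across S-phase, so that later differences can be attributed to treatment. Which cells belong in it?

1. Select reference cells by saved DNA content. When these S-phase cells are scored alone, Seurat's defaults label most of them G1, and the few S and G2/M labels fall in early and late S respectively. A reference made from S labels would be skewed early, so ordinary progression could later pass for a drug response.

2. Plot the labels against DNA content. Frequent G1 calls among clearly mid-S cells show that your run has this mislabeling.

3. Apply normal library quality checks, but exclude nothing for its phase label. Seurat assigns G1 whenever both of its scores are negative, without examining any G1 marker.

4. Store the DNA readings with the expression values, so that the reference's coverage of S-phase can be seen.

Why do the labels go wrong? The default markers come from human tumors and may not suit these cells. Alternatively, scoring relative to an all-S dataset could produce false G1 calls even with suitable markers. The cause has not been isolated, but the choice of cells does not depend on it. Under either explanation, build the baseline from DNA-defined S-phase cells.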